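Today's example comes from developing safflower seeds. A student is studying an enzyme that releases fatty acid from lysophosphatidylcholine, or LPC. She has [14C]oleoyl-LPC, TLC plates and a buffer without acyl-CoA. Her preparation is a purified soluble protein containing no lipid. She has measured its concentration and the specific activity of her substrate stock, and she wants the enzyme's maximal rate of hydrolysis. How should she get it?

Most people would raise the substrate concentration until the rate levels off, then convert counts to nanomoles with the stock specific activity. Here, that is the right approach.

Recall when it would mislead us. Seed microsomes carry LPC of their own, roughly 14 nmol per mg of protein in safflower. If we ask how those membranes divide LPC between hydrolysis and transacylation, a large excess may tip the answer towards hydrolysis, although the evidence for that is limited. We would therefore match the dose to the measured pool, allow for dilution of the label, and count diacylglycerol as a probable product of new phosphatidylcholine.

But this student's protein is pure and free of lipid. There is no pool to match, nothing to dilute the tracer, and no accompanying membrane enzyme to make diacylglycerol. A maximal rate also calls for saturating substrate.

So she begins by finding an enzyme amount and incubation time over which product accumulates linearly at a fixed temperature, say 30 °C. She keeps substrate consumption below about a tenth. Next she sets up replicate tubes across a wide range of LPC concentrations, with an enzyme-free blank at each. She stops the reactions, extracts the lipids, separates fatty acid from LPC by TLC, and counts both bands to confirm that she has recovered the label.

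After subtracting the blank, she divides the fatty acid radioactivity in dpm by the stock specific activity in dpm per nmol. Dividing again by minutes and milligrams of enzyme gives the rate. She plots rate against concentration and, if the curve is hyperbolic, fits v = Vmax[LPC]/(Km + [LPC]). Because LPC forms micelles and acts as a detergent, she inspects the highest concentrations for inhibition and describes the constants as apparent.

She can then report the fitted maximum with her assay conditions, and it needs no dilution correction.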